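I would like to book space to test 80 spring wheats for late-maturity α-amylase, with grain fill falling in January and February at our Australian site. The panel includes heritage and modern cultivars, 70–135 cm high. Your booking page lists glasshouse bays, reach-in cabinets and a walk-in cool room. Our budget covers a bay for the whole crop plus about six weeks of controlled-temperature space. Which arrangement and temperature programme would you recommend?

I'd book a cooled glasshouse bay for the whole crop and use your six weeks on the walk-in cool room. It suits 135 cm plants and overlapping batches, whereas reach-in cabinets are better for a few short lines or retests.

Aim for about 23°C by day and 15°C at night in the bay. Tag spikes at anthesis, move each pot about 26 days later for seven days at 18/12°C with 12 to 14 hours of light, then return it to ripen with the heads dry. Allow three or four treated pots per cultivar and known positives and negatives in every batch. Keep untreated pots too, since tall wheats can express LMA without a shock.

Your main risk is summer heat, which brings the sensitive stage forward. Followed by a shock, it can also amplify LMA, even in tall resistant standards such as Halberd and Maringa. This may not happen everywhere, so compare treated and untreated controls. Base your cut-off on treated Hartog and Janz, provided they stay low, and confirm shock-only positives unshocked at 23/15°C.

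Before committing, have us confirm the bay's January maximum temperatures and the room's lighting, headroom and capacity. If the bay regularly exceeds about 30°C, I'd move grain fill to spring, as shading and earlier transfer only partly compensate.

Six weeks accommodates only five weeks of flowering spread, so sow late cultivars first and start the booking about 25 days after the earliest expected anthesis. If space gets tight, you can treat cut tillers standing in water, provided you do so for the whole panel.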